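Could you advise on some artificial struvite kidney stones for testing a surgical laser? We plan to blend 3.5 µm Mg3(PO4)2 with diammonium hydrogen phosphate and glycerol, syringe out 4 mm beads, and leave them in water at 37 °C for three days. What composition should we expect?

You have chosen a heavily processed starting material, and conditions meant to force a reaction can end up favouring a rival one. With a cellulose-cutting copper enzyme, for example, extra reducing agent can lower the yield, probably by making damaging peroxide.

Your excess is in the grinding, and the rival is dittmarite, which needs a sixth as much crystal water as struvite. Fine grains probably obstruct water as it replaces the glycerol, even in little beads. If your powder is about 20% salt and loaded at about 3 g per mL of glycerol, the likely result is roughly half unreacted powder, much dittmarite and only a few percent struvite, so you would be testing the laser on the wrong material.

Finer milling changes the hydrate without increasing conversion. Use powder near 13 µm, which at those proportions may give roughly 40% struvite, and verify that by diffraction. If it is hard to dispense, substitute your fine powder for about a quarter of it, at some cost in struvite.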